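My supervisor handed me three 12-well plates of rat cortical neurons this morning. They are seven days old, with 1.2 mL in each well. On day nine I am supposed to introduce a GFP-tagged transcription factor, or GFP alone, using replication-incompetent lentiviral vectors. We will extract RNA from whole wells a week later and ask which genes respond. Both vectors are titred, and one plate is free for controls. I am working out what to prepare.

Most people would simply pipette in the vector, skipping Polybrene because neurons tolerate it badly. But nine-day-old neurons have been assembling a hyaluronan-rich matrix that probably screens out some particles. Every neuron missed will dilute my RNA signal. The most useful change is to digest that matrix with hyaluronidase while the vector is present.

I will aim for 30 U/mL, where I can expect noticeably more labelled neurons without measurable extra death. I must resist adding more, as roughly three times that can damage young cultures and ten times is largely lethal.

On the day itself, I will make 20 mL of bovine testicular hyaluronidase at 90 U/mL in complete medium. That takes 1,800 units, divided by the activity on the bottle to get the mass. At 750 U/mg, it would be 2.4 mg.

For 20 µL of vector, I will draw each well down to 780 µL, add 400 µL of warm enzyme, add the vector and rock gently. There is no pretreatment or rinse. Nobody should feed these plates for at least 48 hours, after which we return to exchanging a third of the medium twice a week. Both constructs get identical handling.

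The method has little replication behind it, covers only days 5–12, and helps less as cultures age. My free plate will therefore get 0, 10 and 30 U/mL. I will assess death with Hoechst and propidium iodide on culture days 12 and 16. On day 16 I will also score GFP within the NeuN-positive population, to keep glia out of the denominator.

Removing hyaluronan could alter neurites or synaptic activity, and its effect on fine morphology is unknown. I will compare cell shape and a few target transcripts with and without enzyme, then cut back or abandon it if they differ. A question requiring intact perineuronal nets would rule it out entirely.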